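A protein that vanishes from protease-treated bacteria is easily misread as lying on their surface. If producing it makes the envelope leaky, internal protein is digested too, while an anchored control may survive, possibly through being less accessible. Treatments can reach further than intended, and a sturdy control can hide that.

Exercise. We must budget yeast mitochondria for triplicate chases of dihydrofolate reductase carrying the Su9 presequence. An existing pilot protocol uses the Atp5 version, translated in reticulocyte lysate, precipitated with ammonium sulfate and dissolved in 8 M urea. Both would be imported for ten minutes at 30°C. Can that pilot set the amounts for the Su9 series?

Solution. One substrate is being asked to vouch for another through a harsh step, although their weak attachments may differ. Atp5 resembles the reassuring control, because import with this weak presequence improves after the treatment. With the strong Su9 presequence it can fall, probably because lysate targeting factors are stripped away. The budget could leave late chase samples too faint to measure.

Run the pilot with Su9 itself, kept in undiluted lysate and added last to about 50 µg of prewarmed, energised mitochondria. Include a denatured portion of the same translation and controls without membrane potential. Compare absolute mature signal after proteinase K, and budget for untreated lysate unless urea wins. Titrate to a plateau before multiplying by time points and replicates.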